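A rule learned on one class of things makes the next class look too much like it. Estimate a printed gelatin gel's stiffness from a cast one, and you can be far too high. Printing in a bath of particles probably leaves pores that the casting never had.

Or take bacterial counts. On steel, swabbing nearly agrees with pressing growth gel onto the surface. Assume that agreement on copper and you badly undercount, probably because injured cells die during swabbing. Each estimate silently imports a property of its source.

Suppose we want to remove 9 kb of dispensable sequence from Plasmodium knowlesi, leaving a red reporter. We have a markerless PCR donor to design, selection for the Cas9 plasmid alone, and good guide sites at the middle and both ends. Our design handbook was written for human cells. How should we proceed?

The handbook describes a different organism, and its advice will carry that organism's rates with it. Human cells are our casting and our steel. They rarely yield edits from arms far from the cut, so we would underrate one guide and pay for two.

In this parasite, distance erodes the edited fraction gradually, probably because survivors have little alternative to donor repair. At 5 kb per side, plan provisionally on one in seven with 400 bp arms and half with 800 bp. So lengthen the arms before adding a guide. Choose the middle site, use at least 800 bp per arm, and test 8 to 12 clones for both junctions and loss of the original sequence.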